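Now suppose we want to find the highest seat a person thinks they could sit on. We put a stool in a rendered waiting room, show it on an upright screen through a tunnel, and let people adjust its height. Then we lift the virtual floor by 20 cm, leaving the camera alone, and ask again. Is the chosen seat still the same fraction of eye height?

You'll be tempted to take 20 cm off the camera height. But people's perceived eye level can be far from the vanishing point here, and lifting the floor lifts it too. So ask them. For each person, room and floor, average six to ten settings of a line to apparent eye level. Take its screen height above the stool's base, multiply by simulated stool distance, and divide by screen distance. That is subjective eye height. Report seat height as a fraction of that and of the geometric value, and compare how steady they stay.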